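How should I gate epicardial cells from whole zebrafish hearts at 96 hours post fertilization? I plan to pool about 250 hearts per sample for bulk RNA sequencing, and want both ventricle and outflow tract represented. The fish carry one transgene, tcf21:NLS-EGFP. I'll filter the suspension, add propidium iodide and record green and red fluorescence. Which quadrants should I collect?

Best answer: The standard choice throws out everything red, and any blanket exclusion raises the question of who else goes with it. It biases a sample when some subgroup of wanted cells naturally has the forbidden property.

That happens at your stage in fish that also carry myl7:mCherry-CAAX. Some of their ventricular epicardial cells show weak mCherry, so a green-only gate depletes them and probably overweights the outflow tract. People using that pair should locate the double positives by imaging and retain the epicardial ones.

That problem needs the myocardial reporter, though, and your fish have none. Your red signal is propidium iodide, which enters cells with damaged membranes, and those are cells you want to lose. Set compensation and gates with unstained and single-colour controls, remove debris by scatter, select singlets, and collect the EGFP-positive, red-negative quadrant as usual.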